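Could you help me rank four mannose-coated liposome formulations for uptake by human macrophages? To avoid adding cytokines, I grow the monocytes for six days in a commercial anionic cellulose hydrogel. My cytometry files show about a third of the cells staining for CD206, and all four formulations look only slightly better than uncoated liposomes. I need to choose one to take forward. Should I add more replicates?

Improve the target cells first, since a mostly receptor-negative population can mask differences between formulations. Your gel is probably carboxylated, and switching to phosphorylated nanofibrils may roughly double the CD206-positive share. Another negative group, such as sulfate, will not substitute. To 0.5% phosphorylated gel, add 10× PBS at 1:19, then concentrated monocytes at 1:20, keeping dilution minimal. Confirm day-six CD206 for every donor, because this approach has had little testing. Then rank the liposomes by the uptake that excess mannan blocks, since staining alone cannot establish receptor-mediated entry.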